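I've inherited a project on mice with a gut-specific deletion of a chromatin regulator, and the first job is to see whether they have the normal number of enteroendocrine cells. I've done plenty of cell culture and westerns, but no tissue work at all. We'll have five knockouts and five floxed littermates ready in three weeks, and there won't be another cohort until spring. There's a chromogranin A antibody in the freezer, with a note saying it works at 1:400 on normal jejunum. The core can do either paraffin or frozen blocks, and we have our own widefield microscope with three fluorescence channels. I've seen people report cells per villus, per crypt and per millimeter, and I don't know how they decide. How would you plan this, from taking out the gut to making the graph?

I'd use paraffin Swiss rolls and chromogranin A immunofluorescence. Rehearse everything on a spare mouse now, testing 1:200, 1:400, 1:800 and no primary.

Collect one mouse at a time, alternating genotypes. Measure the small intestine, divide it into thirds and take the colon. Flush with cold PBS, open lengthwise and freeze a piece for confirming deletion. Roll with the proximal end innermost, fix in 10% neutral buffered formalin for 24 hours, then transfer to 70% ethanol.

Request 5 µm sections and stain both genotypes together. Dewax, heat in pH 6 citrate for 20 minutes, block in 5% serum and incubate overnight at 4°C. Use a red secondary, with E-cadherin in green and DAPI. Confirm any loss with synaptophysin, since the deletion could lower chromogranin A per cell enough to hide cells even when littermates stain well. If knockout cells are faint or scarce, try more antibody or pH 9 retrieval on spare knockout sections, then restain both genotypes with the best protocol.

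Image at 20x with fixed exposures. Blind to genotype, count nucleated positive cells in 50 well-oriented crypts and villi per region (crypts alone in colon). Report cells per 1,000 epithelial nuclei, because counts per villus, crypt or millimeter mislead if the architecture changes. Record villus height and crypt depth too.

Plot one dot per mouse for each region, with the mean and SD, and compare jejunum by Welch's t test as your primary analysis.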